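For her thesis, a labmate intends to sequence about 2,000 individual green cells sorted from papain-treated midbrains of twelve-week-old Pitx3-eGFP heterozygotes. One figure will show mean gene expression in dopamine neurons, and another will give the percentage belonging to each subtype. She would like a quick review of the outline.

The natural first move is to use every cell for both figures. Yet over half may be low in dopamine transporter, and roughly half of that group lacks dopamine markers, so her mean could include a quarter non-dopaminergic cells. Tissue estimates place the transporter-low group at only around ten percent.

She should annotate clusters by Slc6a3, Th, Nxph4 and Gad2, then restrict the mean to Th-expressing clusters. This will not fix the percentages. For the second figure, she should count marker-defined subtypes in sections from twelve-week-old mice.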